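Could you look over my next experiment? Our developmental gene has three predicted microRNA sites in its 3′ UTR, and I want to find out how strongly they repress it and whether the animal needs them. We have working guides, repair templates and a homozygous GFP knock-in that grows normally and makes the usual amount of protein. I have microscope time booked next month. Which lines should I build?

Most people would edit the knock-in alone and read brightness and phenotype from the same animals. That risks a false negative. Your checks would miss a mildly impaired fusion, which can accumulate without ever reaching the activity that disturbs development.

Build every allele twice, by injecting the knock-in and the untagged wild type separately. Remove the sites precisely, individually and together, and keep both parents as controls.

Use your microscope time for the GFP lines. Divide background-subtracted mutant fluorescence by the corresponding parental value, matching stage and cell type. Check with RT-qPCR that each edit has a similar effect on mRNA with and without GFP.

Decide whether the animal needs the sites from the untagged lines. Pilot a few temperatures, then grade defects in both sets side by side. Milder defects with GFP, despite comparable derepression, implicate the tag. Agreement in a very severe mutant would not clear it, since a huge excess can overwhelm a small loss of activity. Before declaring any site dispensable, remove a parallel repressor too and compare with that repressor mutant alone.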